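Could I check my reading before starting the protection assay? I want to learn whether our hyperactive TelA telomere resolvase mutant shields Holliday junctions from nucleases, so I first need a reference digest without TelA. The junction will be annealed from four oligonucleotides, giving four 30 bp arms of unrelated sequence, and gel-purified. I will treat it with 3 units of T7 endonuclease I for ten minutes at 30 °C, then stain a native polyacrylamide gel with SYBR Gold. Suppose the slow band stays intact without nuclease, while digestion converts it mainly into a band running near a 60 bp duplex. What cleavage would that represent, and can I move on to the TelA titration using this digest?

Four 30 bp arms give a junction containing 120 bp, built from four 60-nucleotide strands. Nicking two opposite strands near the branch point separates it into two nicked duplexes of about 60 bp each. Either cleavage orientation gives that size, so one main product band is expected. A single nick would leave all four arms connected, while removal of one arm would give a 30 bp fragment and a larger three-armed species.

Simple dissociation could produce two-stranded forks, but 30 bp arms are stable at 30 °C, and the untreated junction remains intact. Unrelated arm sequences also prevent separation by branch migration. Extensive nonspecific digestion would give smaller fragments or a smear. The native gel cannot locate cuts to the nucleotide, but a protection reference does not require that.

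The assumption most easily taken on trust is that this band will keep the same meaning once TelA is present. TelA is itself a DNA-cleaving and joining enzyme, and a hyperactive mutant may have relaxed substrate requirements. Its normal substrate is an inverted-repeat telomere junction, so unrelated arms argue against cleavage. However, a branch point supplies already distorted DNA, which could lower the barrier. Cutting across it could yield half-sized products running near 60 bp, making a junction that excludes T7 endonuclease I appear unprotected. This activity is unproven, but the reference digest cannot exclude it, and it would invert the conclusion.

Binding also affects the readout. TelA remaining on either substrate or product could shift it or hold it in the well, so loss of the 60 bp band could mimic protection. Removing protein without melting the DNA resolves that ambiguity.

The band almost certainly represents paired, opposing incisions at the branch point, giving two nicked duplexes of about 60 bp. Proceed to the titration with this digest. Include matched TelA-only lanes to cover the risk that the mutant cuts the junction itself, and stop all reactions with EDTA, SDS and proteinase K, without heat denaturation, before loading.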